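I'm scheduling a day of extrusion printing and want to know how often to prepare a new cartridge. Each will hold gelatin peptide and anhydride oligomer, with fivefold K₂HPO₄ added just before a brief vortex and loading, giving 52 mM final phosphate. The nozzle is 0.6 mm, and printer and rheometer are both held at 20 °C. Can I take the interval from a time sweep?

Temperature differences usually make people distrust such a transfer, but your instruments match.

A timetable also assumes that every batch begins as the same uniform liquid. If a concentrate is still spreading when solidification starts, different regions develop differently, and one curve may describe none of them.

Your phosphate precipitates the peptide on contact, probably by local salting out. Adding it last hasn't been tested separately, but risks cross-linking around undissolved material. A weak, patchy sample could reach your stiffness limit late, suggesting a printing window that the cartridges won't reliably have.

Fix the order before timing anything. Mix one volume of 0.52 M phosphate into four of 37.5% peptide for at least 30 s, thoroughly, until the precipitate has entirely redissolved. This gives a 104 mM premix. Add an equal volume of oligomer, start the clock, vortex for 5 s and load. Take your interval from sweeps of ink made that way.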